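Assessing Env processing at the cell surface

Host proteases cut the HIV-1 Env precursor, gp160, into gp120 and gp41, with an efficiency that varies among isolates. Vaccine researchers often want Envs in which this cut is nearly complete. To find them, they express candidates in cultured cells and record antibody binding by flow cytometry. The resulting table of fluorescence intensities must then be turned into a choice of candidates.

The customary index, VRC01 binding divided by F105 binding, fails when their shared target, the CD4 binding site, is shielded. Both signals may then approach background despite good expression, efficient cleavage and sensitivity to VRC01 neutralization.

Expression must therefore be measured outside that site, using 2G12 and PGT121. Subtract mock signals, then express PGT151 binding and non-neutralizing binding separately, each relative to a marker the isolate binds. High PGT151 with low non-neutralizing binding, judged against cleaved and uncleaved standards, indicates cleavage whatever VRC01 shows. How often the customary index fails is unknown, so check disagreements by blotting plasma membrane Env.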